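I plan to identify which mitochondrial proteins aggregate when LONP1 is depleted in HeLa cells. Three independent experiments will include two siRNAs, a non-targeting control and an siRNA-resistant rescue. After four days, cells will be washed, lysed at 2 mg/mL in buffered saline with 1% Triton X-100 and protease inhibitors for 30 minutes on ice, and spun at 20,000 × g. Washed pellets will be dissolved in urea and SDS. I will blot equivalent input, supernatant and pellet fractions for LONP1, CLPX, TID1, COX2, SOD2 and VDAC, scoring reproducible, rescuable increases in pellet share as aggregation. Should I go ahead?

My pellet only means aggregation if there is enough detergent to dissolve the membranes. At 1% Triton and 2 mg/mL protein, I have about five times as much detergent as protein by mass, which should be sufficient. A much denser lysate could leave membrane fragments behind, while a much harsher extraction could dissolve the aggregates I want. Matching concentrations equalises the detergent supply, but damaged mitochondria need not dissolve as readily as healthy ones. I should therefore ask what would distinguish a firm aggregate from material that merely failed to disperse. Replication and rescue would not, since both kinds could result from losing LONP1. Mechanical disruption might. Which proteins it releases had to be found by trying it: the membrane protein COX2 tends to leave the pellet when depleted lysates are sonicated, whereas CLPX and TID1 tend to remain. The evidence is thin, so I need the comparison in my own cells.

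Half of every Triton lysate will get eight 5-second pulses on ice before centrifugation, and the other half will be left alone. I will adjust the power so that a known aggregate still sediments while SOD2 and VDAC dissolve. Only a reproducible, rescuable excess that persists after sonication will count as aggregation. An excess confined to the untreated half will be called reduced extractability, with no claim about folding.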